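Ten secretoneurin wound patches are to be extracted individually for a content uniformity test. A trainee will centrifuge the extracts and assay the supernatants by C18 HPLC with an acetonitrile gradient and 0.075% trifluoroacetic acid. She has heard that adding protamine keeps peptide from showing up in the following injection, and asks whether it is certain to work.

1. Could carry-over matter despite a strong gradient?

Yes. It is reported for an acidic peptide of this length even at 98% acetonitrile, particularly when protamine is low or absent. It could make an underloaded patch look acceptable.

2. Is protamine a dependable answer?

It is workable, yes, at 75 µg/mL in every standard and separated supernatant. Neither complete removal nor superiority over other treatments has been demonstrated.

3. What should she do?

She should start unspiked, with blanks after concentrated injections. If peptide appears, she should try the spike and repeat those blanks before grading patches.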